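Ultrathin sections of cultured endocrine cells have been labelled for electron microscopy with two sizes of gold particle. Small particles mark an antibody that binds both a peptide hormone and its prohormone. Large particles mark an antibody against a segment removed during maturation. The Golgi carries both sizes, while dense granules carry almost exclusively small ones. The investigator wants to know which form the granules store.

Let a granule contain P precursor molecules and C cleaved molecules. Ideally, calibrated small-particle counts give P + C. Large-particle counts give aP, where a is the fraction of precursor with its segment exposed. The difference is C + (1 − a)P, which equals C only if no precursor is hidden.

To test this, make C approximately zero. Identically label cells showing prohormone but no cleaved hormone on a reducing blot. If their granules also carry only small particles, the difference cannot identify cleavage, and the stored form must remain unassigned.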